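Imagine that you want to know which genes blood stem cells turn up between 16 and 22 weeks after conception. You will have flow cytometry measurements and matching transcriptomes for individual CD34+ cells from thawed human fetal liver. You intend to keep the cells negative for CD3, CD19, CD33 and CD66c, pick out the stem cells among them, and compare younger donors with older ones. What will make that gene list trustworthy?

Your list depends on which cells you compare, so fix that first gate. CD33 and CD66c are broadly expressed on fetal liver CD34+ cells at these ages. Demand negativity for either and you discard much of the population, possibly with stem cells in it. Your genes would then describe only the leftovers. Instead, select live CD34+CD38−CD45RA− singlets carrying CD90 and CD49f, and view the two markers separately within that gate. Unless you have confirmed in more than one donor that exclusion costs almost none of those cells, run the age comparison with the positive cells included.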